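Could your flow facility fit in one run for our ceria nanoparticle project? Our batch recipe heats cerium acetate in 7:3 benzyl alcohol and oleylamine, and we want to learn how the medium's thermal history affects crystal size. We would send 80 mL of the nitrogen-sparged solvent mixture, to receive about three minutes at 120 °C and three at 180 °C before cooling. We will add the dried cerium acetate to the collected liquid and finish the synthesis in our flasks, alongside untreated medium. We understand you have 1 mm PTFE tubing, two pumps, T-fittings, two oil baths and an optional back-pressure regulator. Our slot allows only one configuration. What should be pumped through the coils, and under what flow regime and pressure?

The liquid to be treated contains only benzyl alcohol and oleylamine. Cerium is added afterwards, so no particles will form in the coils, and the usual reason for segmenting a nanoparticle flow, keeping solids off the wall, does not apply.

The eventual readout is crystal size, which responds to anything that changes nucleation or capping. Water, benzaldehyde, its imine with oleylamine, or traces of carrier oil could all pass for an effect of thermal history. An immiscible carrier would therefore add a contaminant missing from the untreated medium, while nitrogen slugs could strip out volatile products. Segmentation would narrow the laminar spread of residence times, but that gains little for a pooled sample needing roughly three minutes per stage.

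Boiling is the next concern. Benzyl alcohol boils near 205 °C and oleylamine much higher, so the mixture should stay liquid at 180 °C without a regulator. Trace moisture might give an occasional bubble, but is unlikely to disrupt flow in reasonably dry solvent. PTFE tolerates these conditions, and a 1 mm bore heats through within seconds.

The tubing holds about 0.79 mL per metre, so at 1 mL per minute each bath needs 3.8 metres. The pressure drop should be a small fraction of a bar, and the run will take about ninety minutes. Oxygen is harder to dismiss, because PTFE is permeable and hot benzyl alcohol oxidizes. Six minutes limits that exposure without abolishing it, and back pressure would not prevent it. Prolonged air contact in the receiver is avoidable.

I would pump the sparged mixture alone, as one continuous laminar phase, from one pump at 1 mL per minute through the 120 °C and 180 °C coils and a cooling tail, with the outlet at atmospheric pressure and no regulator. The one precaution is to keep feed, collected liquid and untreated control under nitrogen. I am confident this configuration suits the job.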